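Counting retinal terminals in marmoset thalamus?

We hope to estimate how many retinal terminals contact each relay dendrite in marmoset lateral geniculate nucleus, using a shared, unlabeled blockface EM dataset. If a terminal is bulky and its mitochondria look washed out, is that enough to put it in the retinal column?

Best answer: Look at its connections first. In comparable images of adult mouse geniculate, terminals from interneuron dendrites reach retinal sizes and some have pale mitochondria, so those features don't prove origin. The extent of this in marmoset isn't established, and labs' results disagree, so test your dataset. Track fully contained pale terminals slice by slice, have someone independently flag those that receive synapses, and compare the totals with and without them. Leave the flagged ones out of your retinal column and head it "putatively retinal."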